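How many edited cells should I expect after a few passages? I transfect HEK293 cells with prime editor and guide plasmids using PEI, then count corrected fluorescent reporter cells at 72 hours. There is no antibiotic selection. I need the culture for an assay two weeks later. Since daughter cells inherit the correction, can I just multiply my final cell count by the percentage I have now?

Best answer: That will probably overestimate your yield. Expect the percentage to fall after about 72 hours, even for a permanent, harmless edit. The likely, though unproven, explanation is that edited cells took up the most PEI and DNA, so they stall or die while their neighbors divide.

Falling d doublings behind turns a fraction p into p/[p + (1 − p)2^d]. One lost doubling would take 30% to about 18%. Evidence on the size of the drop is limited, so measure every three days until it levels off, and plan with that value.

To find out whether the edit itself slows growth, sort positives and negatives, let them recover, and mix positives 1:1 with negatives and separately with parental cells. Steady ratios over twelve days implicate delivery.

For more cells, try a gentler reagent, or integrate a puromycin-selectable editor and guide with piggyBac. Use the CAG promoter there, because integrated CMV editors can underperform transient delivery. If editing is low after a week of selection, check editor expression before replacing the guide.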